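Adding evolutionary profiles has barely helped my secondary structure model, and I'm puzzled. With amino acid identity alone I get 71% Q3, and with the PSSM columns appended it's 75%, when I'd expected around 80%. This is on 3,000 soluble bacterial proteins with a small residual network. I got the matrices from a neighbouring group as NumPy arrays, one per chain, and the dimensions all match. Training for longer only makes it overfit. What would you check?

My best bet is that some matrices don't line up with your sequences, which matching dimensions won't reveal. Your 71% baseline is normal, so I'd check the profiles before touching the network.

1. Test the alignment. For each chain, measure how often the highest scoring column matches the actual residue, then repeat with the rows shifted a few places. Agreement should be far above chance and peak at zero offset. A displaced peak means an indexing error, while chance agreement suggests the wrong chain or column order. Ask for their sequences and rejoin by alignment. PSI-BLAST's columns aren't in one-letter alphabetical order, though any consistent order trains equally well.

2. Look at the scale. Log-odds scores mostly lie between about -10 and 10, while percentages reach 100 and can swamp one-hot inputs. Use log-odds, raw or standardised using training statistics, since the customary sigmoid flattens strong scores. Check for all-zero arrays too.

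3. Ask how they searched. A small database or a search with few hits adds little beyond sequence identity. If every alanine in a chain has nearly the same row, you effectively have a substitution matrix and need new profiles. Extra iterations can also cost some accuracy by adding distant relatives whose local structure differs, though probably not your whole gap.

If nothing stands out, regenerate twenty profiles with two PSI-BLAST iterations against UniRef90 at an inclusion threshold of 0.001, using `-save_each_pssm -save_pssm_after_last_round`. If yours differ substantially from theirs, rebuild all 3,000 and feed in both rounds. Early rounds and raw scores don't always win, so check them against a third round and a sigmoid on validation data.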